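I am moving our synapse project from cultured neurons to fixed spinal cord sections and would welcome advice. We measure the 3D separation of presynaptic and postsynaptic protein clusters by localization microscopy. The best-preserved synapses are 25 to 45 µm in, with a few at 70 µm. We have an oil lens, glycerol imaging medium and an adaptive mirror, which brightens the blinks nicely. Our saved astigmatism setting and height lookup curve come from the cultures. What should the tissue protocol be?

Build a table of astigmatism amplitudes that rise with depth. Although the blinks are brighter, residual high-order spherical aberration still reduces their ellipticity. Your saved setting would underestimate axial separations, and refitting the lookup curve cannot replace lost sensitivity.

Start from your coverslip curve of spot width difference versus z. Compute point spread functions for each depth d with the pupil path error d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)], using tissue index ns, oil index ni and normalized radius ρ, with NAρ below ns. After refocusing, take out just the modes you actually correct. Sweep the astigmatism, run the simulated images through your fitter, and save whichever amplitude restores the original curve.

For each synapse, measure depth, pre-correct spherical aberration, optimize the mirror and add the saved value for that depth. Test the height readout with stage steps, accounting for focal shift, and correct drift before measuring separations.

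Prioritize the shallower synapses. Past roughly 50 µm, background fluorescence can limit correction and detection, and extra astigmatism will not help with that.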